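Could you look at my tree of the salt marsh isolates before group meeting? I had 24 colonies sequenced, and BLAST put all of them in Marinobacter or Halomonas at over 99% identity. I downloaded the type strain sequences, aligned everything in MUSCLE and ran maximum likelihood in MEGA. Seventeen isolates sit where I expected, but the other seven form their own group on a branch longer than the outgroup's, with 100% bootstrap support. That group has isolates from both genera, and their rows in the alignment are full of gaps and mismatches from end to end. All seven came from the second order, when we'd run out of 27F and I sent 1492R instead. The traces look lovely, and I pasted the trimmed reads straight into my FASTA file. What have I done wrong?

Those seven are almost certainly in the reverse orientation. Reads from 1492R come off the opposite strand. BLAST searches both strands, but MUSCLE doesn't, so they align badly with everything else and cluster together.

To confirm, BLAST one and look for Plus/Minus in the alignment. Then reverse complement all seven in MEGA, remove all gaps, realign and rerun the tree. They should join their genera.

Check the overlap before trimming, because single reads from opposite ends may share only a few hundred bases in the middle, or none. If it's short, make separate trees for the two batches for group meeting, each with the type strains trimmed to match. Afterwards, sequence the seven with 27F so you can put them all in one tree.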